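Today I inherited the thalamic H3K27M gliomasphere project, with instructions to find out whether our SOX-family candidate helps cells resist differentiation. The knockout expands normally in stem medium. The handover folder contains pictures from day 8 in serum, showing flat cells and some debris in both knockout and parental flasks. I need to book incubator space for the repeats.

I should book at least five weeks, because those pictures precede the informative stage. Controls may regrow floating spheres after the die-off, while knockouts may never manage it. I will seed a million serum-naive cells per T25 in 10% FBS, return floating cells at every feed, and count spheres in ten random fields per flask at weeks four to five. I will harvest spheres apart from the attached layer, where controls can silence the factor and pass for knockouts. Some lines never rebound, so empty knockout flasks mean something only if my parental cells do.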